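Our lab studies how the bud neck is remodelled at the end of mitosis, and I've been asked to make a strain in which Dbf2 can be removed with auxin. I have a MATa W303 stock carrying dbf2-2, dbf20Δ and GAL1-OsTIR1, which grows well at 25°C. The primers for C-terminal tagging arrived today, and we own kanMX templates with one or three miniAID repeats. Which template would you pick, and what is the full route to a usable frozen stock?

Pick three repeats, but introduce CDC14-TAB6-1 before you tag. With DBF20 deleted, your cells depend on an already weakened kinase. Adding either one or three miniAID repeats to its C terminus is lethal even without auxin or galactose, so the smaller cassette is no safer. Any colonies from direct tagging are likely to be mistargeted or to carry suppressors.

Dbf2 helps release Cdc14 phosphatase from the nucleolus. The dominant CDC14-TAB6-1 allele loosens that anchoring and partly bypasses the need for the kinase. The three-repeat strain then grows efficiently, yet still stops proliferating when you induce degradation.

1. Bring CDC14-TAB6-1 into your stock by crossing or integration, and sequence to confirm it. Save this untagged parent as your control.
2. Transform that parent with 3×miniAID-kanMX and select on YPD with G418 at 25°C.
3. Check both junctions and sequence the gene, since recombination can remove the temperature-sensitive mutations.
4. Spot several clones beside the parent at 30°C. Use YPD, medium with 2% raffinose and 1% galactose, and that same medium with 0.1–0.25 mM indoleacetic acid. Keep clones that fail only on the last plate, where the parent should grow.
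5. Freeze independent clones as MATa dbf2-2-3×miniAID::kanMX dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. Record the background markers and whether wild-type CDC14 remains.
6. Run a western blot time course at your working temperature to choose a harvest time. Lack of growth does not prove that the protein is gone.

For your bud neck work, remember that depleted cells can still split their septin rings and rebud at 30°C. Follow budding, DNA content and lysis instead of assuming a clean arrest. Every control needs the bypass, with matched temperature, sugar, auxin and cell-cycle stage. The bypass also lets untagged cells exit mitosis at up to about 35.5°C, so pilot any combination of heat and degradation separately.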